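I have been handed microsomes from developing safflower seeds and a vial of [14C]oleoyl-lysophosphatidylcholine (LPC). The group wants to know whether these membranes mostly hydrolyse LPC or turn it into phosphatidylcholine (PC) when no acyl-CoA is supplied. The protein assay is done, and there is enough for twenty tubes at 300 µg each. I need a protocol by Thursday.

My first instinct is to add plenty of substrate, but a large excess can switch the main product from PC to free fatty acid. I will measure endogenous LPC per tube, E, and add a matching amount, A. At roughly 14 nmol/mg, that means about 4 nmol. The switch is poorly documented, so I will also try 0.5, 2 and 5 times E. Labelled diacylglycerol probably comes from new PC, so both count as transacylation. Finally, I will multiply stock specific activity by A/(A + E), or my amounts will come out halved.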